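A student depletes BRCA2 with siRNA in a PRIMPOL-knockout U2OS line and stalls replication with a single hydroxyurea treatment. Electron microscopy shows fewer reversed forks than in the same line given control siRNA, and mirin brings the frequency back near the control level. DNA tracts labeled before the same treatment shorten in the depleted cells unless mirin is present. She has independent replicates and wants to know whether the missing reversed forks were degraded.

Question 1. When can recovery of reversed forks with mirin give a false impression of degradation, and is this such a case?

Answer. The risk arises when many forks reprime instead of reversing, as can happen after a genotoxic pre-dose raises PRIMPOL activity. MRE11 also acts on that gap-forming pathway, so mirin reduces detectable gaps and may push those forks toward reversal. This redirection is still a hypothesis, but it means that recovered structures might never have formed without the inhibitor. The student's cells, however, have no PRIMPOL. There is no pool of PRIMPOL-reprimed forks for mirin to redirect, so she can read the rescue in the usual way.

Question 2. How should she analyze her data?

Answer. First, she divides reversed forks by all forks scored in each sample, keeping replicates separate. Second, she subtracts the frequency in BRCA2-depleted cells from that in control cells to obtain the deficit. Third, she subtracts the frequency in depleted cells without mirin from that with mirin to obtain the recovery. Fourth, she compares recovery with deficit and checks that the pattern holds across replicates. Finally, she compares median tract lengths across the same conditions. Here, nascent DNA and reversed forks are lost together when BRCA2 is removed, and both are preserved when MRE11 is inhibited.

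Question 3. What should she conclude?

Answer. Her results support the conclusion that forks reverse under hydroxyurea and then undergo MRE11-dependent degradation when BRCA2 is not there to protect them. She should report this for the line and treatment she used, along with the variation among replicates. Because micrographs are snapshots, the frequencies describe how many reversed forks were present at harvest and do not give a degradation rate. She needs no further experiments on repriming before writing up the result.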